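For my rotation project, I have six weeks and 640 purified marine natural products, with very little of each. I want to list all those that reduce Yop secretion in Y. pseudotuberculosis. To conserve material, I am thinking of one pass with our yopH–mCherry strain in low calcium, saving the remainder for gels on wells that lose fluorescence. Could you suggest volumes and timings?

Spend that first aliquot on a secretion measurement. Compounds that remove 30–50% of secretion can leave a yopH reporter unchanged, so choosing by fluorescence risks an incomplete list with no sign of what is missing. A direct assay needs only 25 µl of culture per well.

1. Borrow a YopM–β-lactamase fusion strain and grow it at 26 °C with low calcium.
2. Array all 640 products at 50 µM in 25 µl cultures on 384-well plates, alongside replicate DMSO wells.
3. Warm to 37 °C for two hours, then spin for five minutes.
4. Move 10 µl of each supernatant into 10 µl of nitrocefin (500 µg/ml), and take the 490 nm absorbance at 30 minutes.
5. Flag wells that fall below the replicate noise, and check those products for toxicity and β-lactamase inhibition.

Use your remaining material for gels on the products that pass, and score several Yop bands, since they need not all fall equally.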